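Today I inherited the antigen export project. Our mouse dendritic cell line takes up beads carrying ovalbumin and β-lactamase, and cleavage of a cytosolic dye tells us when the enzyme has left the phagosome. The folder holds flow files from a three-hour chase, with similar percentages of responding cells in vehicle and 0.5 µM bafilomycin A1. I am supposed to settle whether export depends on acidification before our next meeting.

Before calling this pH independent, I need to know what the drug achieved. Bafilomycin can leave a small pH drop, and that might be all export needs. These files suggest only that strong acidification is unnecessary.

I will put pHrodo on matching ovalbumin-coated beads and sample untreated, vehicle and drug-treated cells across the three hours. After antibody staining on ice to exclude external beads, I will run the cells immediately, alive and cold. The residual response is (drug − start)/(vehicle − start). That gives me a fraction of the fluorescence rise, while an actual pH needs ionophore calibration.

Next I will repeat export with an ammonium chloride arm, maintaining the lowest concentration that flattens pHrodo and confirming that the reporter still works. Titrating enzyme at constant total protein, in cells with one bead, will show what loss I could detect.

Export surviving both treatments with verified neutralisation would make acidification dispensable within that sensitivity. A block by base alone would leave mild acidity in play, though swelling or altered trafficking could also explain it. Reports are mixed, so I cannot predict which I will see.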